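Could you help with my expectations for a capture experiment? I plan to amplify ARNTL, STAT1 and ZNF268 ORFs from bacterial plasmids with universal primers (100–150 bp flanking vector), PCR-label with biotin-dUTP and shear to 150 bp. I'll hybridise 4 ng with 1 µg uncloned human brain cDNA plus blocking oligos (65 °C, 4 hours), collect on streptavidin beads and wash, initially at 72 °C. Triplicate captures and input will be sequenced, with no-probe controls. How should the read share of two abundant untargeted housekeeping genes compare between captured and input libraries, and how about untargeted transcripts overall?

Capture enriches molecules that pair with a biotinylated probe well enough to survive the hot wash. Your three targets probably make up a very small fraction of brain cDNA, so 4 ng of probe is a generous excess. Housekeeping cDNAs have no matching probe and should come through mainly by sticking nonspecifically to beads or captured DNA.

Some probe fragments will carry vector sequence, and I did consider whether these could fish out unrelated transcripts. They would need a long complementary stretch in the library, as they might find if the cDNA had been cloned in a related plasmid. Yours is uncloned human cDNA, and short chance matches will not hold through 65 °C hybridisation and a 72 °C wash. The vector fragments are therefore just a modest share of idle probe.

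Read shares must sum to 100%, so whatever the targets gain, the rest lose. As a rough illustration, if targets rise from 0.02% to 80% of reads, untargeted transcripts fall from nearly 100% to 20%. Close ZNF268 relatives may be retained through real homology, while the no-probe controls will show what sticks to beads alone.

Both housekeeping genes should therefore have a much smaller read share in all three captures than in the input, roughly severalfold to a hundredfold lower, though probably still detectable. Untargeted transcripts overall should also drop substantially, leaving libraries strongly enriched for ARNTL, STAT1 and ZNF268.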